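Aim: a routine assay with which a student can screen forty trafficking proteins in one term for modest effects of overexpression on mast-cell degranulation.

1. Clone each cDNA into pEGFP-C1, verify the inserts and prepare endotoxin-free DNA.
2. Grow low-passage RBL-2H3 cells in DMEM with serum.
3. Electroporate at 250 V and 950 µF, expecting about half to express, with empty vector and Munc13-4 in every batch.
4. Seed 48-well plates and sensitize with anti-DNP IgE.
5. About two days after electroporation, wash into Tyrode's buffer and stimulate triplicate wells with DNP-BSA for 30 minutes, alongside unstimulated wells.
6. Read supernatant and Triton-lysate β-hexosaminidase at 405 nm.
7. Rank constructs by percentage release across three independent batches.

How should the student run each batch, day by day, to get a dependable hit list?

Before fixing a timetable, consider which cells produce the signal. Bulk β-hexosaminidase release works well for drugs or stable lines, where nearly every cell is affected. Here only about half express the construct, while all contribute enzyme. As a rough illustration, a 20% inhibition in expressing cells would move overall release from 40% to 36%. If a large or mildly toxic construct were expressed in only a fifth of cells, release would be about 38%. The ranking would therefore mix biological effect with expression frequency, and repeating batches would preserve that bias.

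Other concerns are less persuasive. Two days allows reasonable recovery from electroporation, and empty vector shares that stress. Unstimulated wells reveal leakage. An N-terminal GFP may disable some proteins, which limits the meaning of negatives but is tolerable in a screen. Munc13-4 is a sensible control, although detecting a strong enhancer would not demonstrate sensitivity to modest effects.

I am fairly confident that the bulk readout risks missing and misordering your hits, so I would make one change: measure degranulation by surface CD63 flow cytometry, gated on GFP. On day one, electroporate a manageable set of roughly ten constructs plus empty vector and Munc13-4, then seed the plates. On day two, replace the medium and sensitize overnight with anti-DNP IgE. On day three, wash into Tyrode's buffer and stimulate triplicates with DNP-BSA for 30 minutes alongside unstimulated wells. Stop on ice, detach gently with EDTA, stain unpermeabilized cells with far-red anti-rat CD63 and a viability dye, and acquire. On day four, calculate the stimulated increase in CD63 for live GFP-positive cells relative to GFP-negative cells from the same wells, using a common GFP intensity window, and normalize that ratio to empty vector. Rank constructs on this value across three independent electroporations. Forty constructs will take about twelve runs, or roughly six weeks at two runs a week, which should leave room within the term for cloning and for any batches that need repeating.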